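About twenty-nine grams of salt go into each litre of one wash used for staining plant cell walls. Some antibodies work well in it. Others label faintly, probably because salt weakens their hold on wall sugars, and the microscopist concludes that those sugars are scarce. Notice what is general here: an effect of the surrounding liquid gets recorded as a property of the specimen.

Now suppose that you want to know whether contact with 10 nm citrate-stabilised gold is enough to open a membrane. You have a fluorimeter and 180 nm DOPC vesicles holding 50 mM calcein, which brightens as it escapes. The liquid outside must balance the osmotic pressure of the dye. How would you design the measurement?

You too must add a great deal of something whose job seems purely supportive, and at such concentrations small chemical influences count. Reach for the usual 100 mM NaCl, and that becomes your wash buffer, with leakage as your stain. Your error, however, runs the other way. Gold releases dye rapidly in that saline, although in low salt it binds and bends the membrane with hardly any loss. Perhaps ions stiffen the bilayer, or perhaps they aggregate the particles. Either way, you would overstate what contact does.

Salt alone gives a flat trace, so that control misses the partnership. And whereas the microscopist can simply use less salt, you must preserve osmotic balance. Replace it with sucrose. Match sucrose and saline media to the measured internal osmolarity, keep buffer and pH identical, and test one vesicle batch in both, with and without gold, before attributing anything to the particles alone.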